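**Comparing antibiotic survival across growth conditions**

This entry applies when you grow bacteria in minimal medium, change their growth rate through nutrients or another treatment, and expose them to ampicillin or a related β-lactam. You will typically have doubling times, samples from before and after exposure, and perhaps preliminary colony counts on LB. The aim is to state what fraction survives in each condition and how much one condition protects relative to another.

Count by most probable number (MPN) in the treatment medium. Rich agar can miss wall-damaged survivors, undercounting fast cultures by around fiftyfold while barely affecting slow ones. The error therefore inflates apparent protection instead of canceling.

1. Wash out the drug and restore the original volume with that culture's own antibiotic-free medium. This spares survivors both agar and a nutrient jump, whose separate contributions are unknown.

2. Make at least three tenfold series in the same medium, transferring 50 µL into 450 µL. Continue until the last wells will stay sterile, because the estimate needs negative wells.

3. Incubate at the growth temperature, guarding against evaporation, until no new wells turn turbid. Single cells need several hours of lag plus about 28 doublings, or six days at five hours per doubling. Reading early undercounts slow cultures.

4. Consult an MPN table or solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. Here λ is viable cells per mL, and pᵢ of nᵢ wells grew at dilution i, each retaining vᵢ mL of original sample.

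5. Divide by a pretreatment MPN so that both counts share one method.

6. Plate the same suspensions and calculate MPN divided by the plate count for every condition. Expect about one before treatment. A rise afterward reveals missed survivors. If the ratios differ between conditions, use MPN for the comparison. Plates remain acceptable wherever they agree. Never borrow a correction factor, since the size of the loss is poorly established.

7. Add wells and independent cultures for modest effects. The standard error of log₁₀ MPN is about 0.58/√n, so three wells per dilution give 95% limits near fivefold either way.

8. Image regrowth after washout if possible, because intact cells may lyse later.

9. Report plate-only results as colony-forming recovery, noting that killing may differ much less. Do not infer dormancy from higher survival, since growing cells can survive too.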